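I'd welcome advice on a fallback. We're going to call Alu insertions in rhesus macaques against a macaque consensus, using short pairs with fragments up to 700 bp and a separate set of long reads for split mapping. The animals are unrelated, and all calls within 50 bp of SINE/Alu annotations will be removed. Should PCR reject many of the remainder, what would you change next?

I would examine how the exclusion zone is defined. Yours follows a database category and has a fixed size, whereas false signals come from anything similar enough to match, and travel as far as the measurement allows. Simply enlarging such a zone sacrifices good data and still misses sources outside the category.

Macaque Alus share the 7SL RNA ancestry of human ones, and 7SL loci are listed as srpRNA. Meanwhile a 700 bp fragment can bridge unique sequence and an existing Alu from far beyond 50 bp. Each produces spurious insertions in human data, and I would suspect the same inflation in yours.

To find out, graph the number of candidates by distance from 7SL annotations and from Alus, keeping the evidence types apart. These explanations predict a pile-up near 7SL, and a broad shoulder around Alus among the pair calls.

If you see them, remove everything within 200 bp of 7SLRNA entries. Widen the Alu margin to about 700 bp only for calls that rely wholly on pairs, and ask for two fragments on each side. Leave uniquely anchored long split reads out of the wide mask. Since 200 bp is a working figure from humans, extend it if the pile-up runs farther.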